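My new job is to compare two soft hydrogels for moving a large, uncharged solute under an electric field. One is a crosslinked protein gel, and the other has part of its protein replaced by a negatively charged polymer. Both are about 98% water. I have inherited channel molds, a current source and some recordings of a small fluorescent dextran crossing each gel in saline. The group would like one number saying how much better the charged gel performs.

My first thought is to divide one dextran speed by the other. For that to predict our solute, increasing molecular size would have to affect both gels by the same proportion. I have no grounds for assuming so, since equal water content can hide different pores.

In gelatin this dilute, going from a few kilodaltons to several tens can cost about half the mobility. With polyacrylate mixed in, it can add about half instead. Together those shifts would triple the ratio. Sieving in one gel and exclusion from slow, narrow pores in the other might explain it, but that is unproven. The evidence is slim and differs between labs, so I need to test our own recipes.

My priority is therefore a size series in both gels, with a small dextran, an intermediate one and one matching our solute. I will cast at least three channels per gel and use the real delivery medium, as serum can slow transport considerably.

Equal current will not mean equal field, because the gels conduct differently. I will measure resistance R and use E = IR/L, with current I and channel length L. On long runs I will read R again, since an upward drift could mean the charged polymer is escaping.

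Next I will follow each front under the field, and for just as long without it to estimate diffusion. That gives μ = (v_on − v_off)/E, which I will graph against size, letting either line rise or fall.

For each gel, S is large-tracer μ over small-tracer μ, so ratio_large = ratio_small × S_charged/S_plain. The group gets one general number only if the S values match within error. Otherwise they get a ratio per size, with our solute's highlighted.

If μ changes with size, I will label it tracer transport and make no claim about fluid velocity. A fast large tracer calls for a charge check, though it may well be real. Any new recipe will need fresh measurements, and a charged solute would need its electrophoresis assessed too.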